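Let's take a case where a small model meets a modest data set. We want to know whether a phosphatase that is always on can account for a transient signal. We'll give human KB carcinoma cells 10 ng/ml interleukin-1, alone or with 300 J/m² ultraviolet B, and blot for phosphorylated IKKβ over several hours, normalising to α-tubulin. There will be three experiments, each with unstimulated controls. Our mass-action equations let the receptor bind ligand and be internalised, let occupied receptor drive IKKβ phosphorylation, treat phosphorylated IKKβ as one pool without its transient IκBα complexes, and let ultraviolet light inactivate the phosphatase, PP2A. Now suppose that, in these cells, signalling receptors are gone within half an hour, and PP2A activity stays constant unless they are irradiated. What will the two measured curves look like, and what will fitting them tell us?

The signal begins with occupied receptors, which convert IKKβ to its phosphorylated form. Once those receptors disappear, production stops and the existing pool drains through PP2A. A constant phosphatase can therefore produce a transient, because its substrate arrives as a pulse.

Some phosphorylated kinase passes through complexes with IκBα, where it might be shielded from PP2A. To distort the curve, a large share would have to remain bound over many minutes. Catalytic encounters last roughly seconds, and IκBα is largely degraded early in the response, so the sheltered share should be small. A steady bound fraction would mostly be absorbed into the effective dephosphorylation constant. Denaturing extraction also recovers both bound and free kinase, matching the model's single pool.

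Phosphorylated kinase could alternatively be degraded, which normalising to tubulin would not reveal. Explaining the decline would require most of that pool to vanish within an hour or two, which is unlikely for this fairly stable protein and can be checked with a total IKKβ blot.

With interleukin-1 alone, the curve should peak within roughly 5 to 15 minutes and fall towards baseline over the next hour or two. With ultraviolet B, it should rise similarly but decline less, remaining elevated for hours as PP2A is lost. A joint fit should reproduce both, showing that receptor removal plus a constitutive phosphatase is sufficient, without induced feedback. It will constrain effective dephosphorylation and ultraviolet inactivation rates better than the fast binding and activation steps, but will not by itself exclude other mechanisms.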